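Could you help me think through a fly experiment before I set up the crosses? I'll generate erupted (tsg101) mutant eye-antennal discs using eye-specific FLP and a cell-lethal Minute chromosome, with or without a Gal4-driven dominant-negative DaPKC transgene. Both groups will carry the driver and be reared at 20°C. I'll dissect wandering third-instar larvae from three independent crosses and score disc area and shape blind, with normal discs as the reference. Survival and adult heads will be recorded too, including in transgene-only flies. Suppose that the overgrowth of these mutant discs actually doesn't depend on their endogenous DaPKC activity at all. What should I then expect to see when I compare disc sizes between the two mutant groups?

If the overgrowth doesn't need endogenous DaPKC activity, inhibiting that activity removes nothing the discs need in order to overgrow. Any size difference would have to come from something else the transgene does.

The strongest candidate is a side effect of overexpression. An inactive kinase can tie up partners such as Par-6 and Bazooka, or stress cells generally. However, much of that sequestration is simply how it inhibits DaPKC, which you have supposed is irrelevant here. To mimic a convincing rescue, it would need a separate effect strong enough to remove a large part of the tissue. That is possible, but Gal4 is relatively weak at 20°C, both groups carry the driver, and toxicity on that scale would probably show up as small heads or poor survival in your transgene-only flies. Normal heads wouldn't exclude an effect peculiar to mutant cells, but nothing here makes one likely.

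I also considered timing, because larvae with overgrown discs can delay pupariation and keep growing, so wandering larvae needn't be the same age. To create a difference, though, the transgene would have to alter that delay. With expression directed to the eye tissue and the tumour growth unaffected, it has little means of doing so. Recording days after egg laying will cover this.

You should therefore expect the two mutant groups to have about the same disc area, with broadly overlapping distributions, and both to remain overgrown and misshapen relative to normal discs. I would set up the crosses as planned. A marked, reproducible shift towards normal size, with largely healthy transgene-only flies, would count against your supposition and favour a requirement for DaPKC.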